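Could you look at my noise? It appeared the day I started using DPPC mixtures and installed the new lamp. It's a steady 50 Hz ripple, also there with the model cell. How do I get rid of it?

The lamp is almost certainly bringing in mains hum. Since the ripple persists with the model cell, the DPPC isn't responsible. With the model cell connected, unplug the lamp at the wall, as switching it off can leave the cable radiating.

If the ripple goes, keep the lamp unplugged while recording, move it and its cable outside the Faraday cage, or use a battery-powered LED.

If it stays, look for a ground wire disturbed during installation, or a new ground loop. Connect the cage, microscope and table to a single point at the amplifier's signal ground, leaving mains safety earths intact. Then unplug other devices one at a time, especially any heater added for the DPPC. Keep a notch filter as a last resort, because it distorts channel events.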